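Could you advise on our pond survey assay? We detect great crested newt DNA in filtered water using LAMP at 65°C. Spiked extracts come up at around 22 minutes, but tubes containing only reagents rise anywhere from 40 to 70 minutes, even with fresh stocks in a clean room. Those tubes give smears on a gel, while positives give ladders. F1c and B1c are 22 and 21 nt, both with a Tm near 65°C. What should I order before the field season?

Curves like these arise when primers extend on themselves or each other, making DNA that the dye reports just as it reports target. Your smears fit that explanation, and the long, concentrated FIP and BIP are the likeliest contributors.

Another design with conventional stems may behave similarly. Instead, shorten both F1c and B1c from the 5′ end, leaving everything else alone. They fold back on their own strand, which probably lets them work despite a low calculated Tm.

Order four pairs with stems near 17, 15-16, 14 and 12 nt, aiming for stem-only nearest-neighbor Tms around 57, 52, 47 and 40°C. Allow extra length where AT-rich, and check the whole oligos carefully for dimers.

The best length is unpredictable, so run all four for 90 minutes with replicate spikes and blanks. Judge each by its worst blank: nearly flat is best, then weak final signal, then a rise after 45 minutes, then an earlier rise. Take the quickest of the cleanest, or change sites if none is clean.

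This approach has had limited testing, so verify it with about 20 negatives and newt DNA diluted serially in pond extract.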